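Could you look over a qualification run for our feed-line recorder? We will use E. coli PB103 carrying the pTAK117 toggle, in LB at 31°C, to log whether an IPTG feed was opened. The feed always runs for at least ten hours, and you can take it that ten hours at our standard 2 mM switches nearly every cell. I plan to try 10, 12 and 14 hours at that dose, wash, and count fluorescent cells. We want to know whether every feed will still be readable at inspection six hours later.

Changing only the exposure time at 2 mM is the usual test, and its weakness is that it can overstate the shortest remembered pulse more than twofold. That matters for brief events, since this toggle misses a half-hour pulse at 2 mM, whereas 10 mM switches roughly a third to a half of cells.

Your shortest event, however, lasts ten hours, and your standard dose already switches nearly everything in that time. Finding a shorter minimum at a higher concentration would change nothing about the recorder.

Run your three durations alongside an uninduced culture, a continuously induced culture and a pulsed construct lacking the feedback repressor. Wash twice, then grow without IPTG for the six hours, under the conditions the recorder will have in service. Score at least 500 cells per condition. Take the threshold from the uninduced sample, because cells that remember a pulse can be much dimmer than those still in inducer. Report each switched fraction with its dose, duration and time since washout, and go ahead at 2 mM.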